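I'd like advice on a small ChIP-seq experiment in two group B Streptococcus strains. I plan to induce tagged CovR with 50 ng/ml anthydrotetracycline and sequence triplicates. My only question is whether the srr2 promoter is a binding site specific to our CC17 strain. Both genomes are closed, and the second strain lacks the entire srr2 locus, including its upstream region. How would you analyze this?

Your single dose is enough. A second matters when both strains carry a site and low induction leaves it below threshold in one, making shared binding look specific. Your second strain has no srr2 promoter, so no change in induction, phosphorylation or recovery could reveal binding there.

Map each strain's reads to its own genome, and include untagged and uninduced controls. In the CC17 strain, look for a promoter peak with enrichment above fourfold and an irreproducible discovery rate below 0.05. Make sure the controls do not account for it. Then show an alignment of the flanking regions to document that the DNA is absent from the other genome.

If you later compare promoters that both strains carry, check abundance, Phos-tag phosphorylation and per-site enrichment at two doses, since labs' findings on phosphorylation and binding differ.

For the present question, proceed at 50 ng/ml. If the peak passes, report it as a strain-specific site in DNA that the other strain lacks.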